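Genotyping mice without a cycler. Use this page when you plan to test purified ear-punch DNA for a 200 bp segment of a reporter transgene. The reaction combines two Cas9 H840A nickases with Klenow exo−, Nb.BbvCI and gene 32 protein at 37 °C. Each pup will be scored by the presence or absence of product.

A rushed assay with flap-only primers would label carriers as wild type. Such primers fail to amplify human DNA exponentially, so expect the same in mice.

1. Continue each primer beyond the Cas9-exposed flap into the duplex between the sites, because amplification depends on this 3′ overhang.
2. Predict the overhang's melting temperature separately, because a whole-primer value conceals a weak one.
3. Lengthen it until it tops 50 °C, typically at 15–25 bases, because weaker overhangs fail too.
4. Order the pair once both overhangs pass.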